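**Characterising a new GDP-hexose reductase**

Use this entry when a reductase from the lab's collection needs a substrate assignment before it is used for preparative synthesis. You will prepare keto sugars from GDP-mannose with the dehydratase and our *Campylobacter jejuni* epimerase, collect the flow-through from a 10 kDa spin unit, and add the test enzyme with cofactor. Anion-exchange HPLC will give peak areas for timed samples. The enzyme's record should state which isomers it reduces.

Base the record on what forms. When one epimer is consumed, others can disappear with it despite filtration, making a selective enzyme look broad. This is documented for one *C. jejuni* epimerase and one filtration protocol. Enzyme left in the filtrate is a probable, unconfirmed cause. The change could also be spontaneous or come from the reductase stock. The following steps are practical, though not proven best.

1. **Collect a product time course, with the first sample inside five minutes.** Good substrates can vanish that quickly. Suspect interconversion when several losses feed one product, or when product keeps rising after its supposed source is spent.

2. **Run a matched tube without reductase.** Compare products and cofactor consumption, since products can coelute with starting sugars. Measure free GDP, since fragile sugars also break down.

3. **Set up a reaction that never receives epimerase.** The starting isomer may be a substrate itself. Incubate 0.1 mM GDP-mannose, 0.27 µM dehydratase, 2.6 µM reductase and 7.5 mM NADPH/NADP+ mix for 15 to 90 minutes at 37 °C. Products seen only with the full mixture point to the other epimers as a group.

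4. **Narrow the candidates.** Determine product configurations where possible. If the epimers will not survive purification, make a subset with a more selective epimerase. Use it promptly, because others can appear in a few hours.

5. **Check the flow-through.** Spike it and an epimerase-free mock with fresh starting isomer, omit reductase, and monitor replicates for the full assay duration. Epimers rising clearly in the real flow-through alone show that epimerase remains, so try another removal method and recheck. Similar rises in both suggest spontaneous change that no filter will stop. Flat traces exclude neither slight carryover nor activity in the reductase stock.

6. **Complete the record.** Enter an isomer only when you have linked a product to it. Otherwise enter "mixture yields product".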